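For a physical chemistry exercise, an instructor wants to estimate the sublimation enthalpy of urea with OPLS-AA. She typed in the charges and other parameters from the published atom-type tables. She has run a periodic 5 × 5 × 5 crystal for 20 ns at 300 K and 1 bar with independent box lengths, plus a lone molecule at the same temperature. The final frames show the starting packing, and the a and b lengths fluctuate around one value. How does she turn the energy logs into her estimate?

A simulation's mean energy describes whichever phase the model actually occupied, so it represents a crystal only while the packing survives. That becomes a concern when urea's parameters come from LigParGen. Its calculated charges are much stronger than the tabulated ones and appear to produce a dense amorphous solid with a deceptively reasonable energy.

Here the charges came straight from the atom-type tables, and the packing has survived thermal motion. The concern does not apply, and the ordinary derivation holds.

1. Discard the initial settling period from each log and average the remaining potential energies. Call these averages E(crystal) and E(isolated molecule).

2. Count the molecules. Ambient urea has two per cell, so 125 cells give N = 250.

3. The crystal's energy contains both internal and intermolecular contributions, while the lone molecule has only internal ones. The change per molecule on forming the solid is therefore E(cohesive) = E(crystal)/250 − E(isolated molecule), which is negative.

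4. Sublimation reverses that change. In a classical model at equal temperatures, the kinetic energy per molecule is the same in both phases and cancels, leaving ΔU = −E(cohesive).

5. Enthalpy adds the change in pressure times volume. An ideal vapor contributes RT per mole, and the solid's contribution is negligible. Thus ΔH(sublimation) ≈ −E(cohesive) + RT, where RT is about 2.5 kJ/mol at 300 K.

6. Estimate each mean's standard error from block averages. Divide the crystal's error by 250, then combine the two in quadrature.

She can compare the answer directly with experiment, which lies at roughly 90–100 kJ/mol. A somewhat high crystal density is usual for such models and would not invalidate the calculation. Her existing logs are sufficient, and she should report the result as a classical estimate from tabulated OPLS-AA.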